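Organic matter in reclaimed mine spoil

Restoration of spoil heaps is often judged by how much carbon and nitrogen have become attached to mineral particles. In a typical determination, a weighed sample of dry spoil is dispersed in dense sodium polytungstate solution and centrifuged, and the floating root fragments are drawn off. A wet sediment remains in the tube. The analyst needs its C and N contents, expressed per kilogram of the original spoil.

Dry the sediment without washing it, at about 50 °C, after aspirating the liquid. Rinsing sodium-saturated minerals mobilises their organic matter, and three rinses cost topsoils roughly a tenth of their total carbon. The loss from spoil is less certain, but comparing washed and unwashed replicates will show it.

Weigh the sediment with its salt, grind it all, and calculate measured concentration × salt-inclusive mass / starting dry mass. The dilution by salt cancels. Confirm beforehand that the reagent is free of C and N, since standard polytungstate can contribute substantial nitrogen.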